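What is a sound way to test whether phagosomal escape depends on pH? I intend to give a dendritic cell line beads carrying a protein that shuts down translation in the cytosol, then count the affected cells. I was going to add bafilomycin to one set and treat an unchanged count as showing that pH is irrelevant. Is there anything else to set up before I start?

Add ammonium chloride, and measure phagosome pH. Bafilomycin may only reduce acidification. In mouse MutuDCs, 0.5 µM leaves a small rise in pHrodo fluorescence and saporin still gets out, but ammonium chloride abolishes escape as read by translation arrest. Other labs' results are mixed, and you can't assume the same for another line, cargo or dose. The primary cells that MutuDCs model reportedly allow escape from phagosomes that read as neutral, which argues against a universal need for acid.

Here is how to check yours.

First, run vehicle, 0.5 µM bafilomycin and ammonium chloride side by side.

Second, make a pH probe. One option is 3 µm beads labelled with 0.2 mM pHrodo and coated in 1 mg/mL ovalbumin. Follow one-bead cells under each treatment for as long as your escape assay lasts.

Third, use ionophores and known buffers to hold reference cells at neutral and around pH 6.5. Can't tell them apart? Fix the measurement before going on. If your bafilomycin sample outshines the neutral reference beyond replicate noise, some acidification remains, whether or not it matters for escape. If they match throughout, bafilomycin is adequate at that resolution.

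Fourth, take the lowest ammonium chloride concentration that stops pHrodo rising as your starting dose. Make sure the beads still let go of their cargo and your reporter still responds.

Fifth, find out what you could overlook. For saporin, titrate from 1 to 0 mg/mL on the beads, topping up to 1 mg/mL protein with BSA, and compare one-bead cells. Half the cargo may mean only a few percentage points fewer responders.

Finally, match the claim to the pH. An ammonium chloride block might mean mild acidity triggers escape, but it might equally come from swelling, trafficking changes or reduced release. If escape continues at confirmed neutral pH, report that acidification is dispensable within your sensitivity. If it continues with a slight drop, stop at "strong acidification is not required."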